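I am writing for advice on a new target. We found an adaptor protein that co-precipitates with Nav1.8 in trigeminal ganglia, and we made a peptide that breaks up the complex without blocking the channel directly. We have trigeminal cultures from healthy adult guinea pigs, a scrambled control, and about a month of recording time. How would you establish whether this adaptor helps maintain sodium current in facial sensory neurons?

The natural first experiment is peptide against scramble in ordinary cultures, but a blank result there could make you abandon a real target. With ankyrin-3, breaking the link to Nav1.8 reduces conductance in sensitized or injured neurons while sparing resting ones. The likely reason is that ankyrin stabilizes additional channels brought to the surface by cAMP signaling. Whether your adaptor does likewise is unknown, so pilot both states.

Set up four equal groups, crossing peptide or scramble with stimulation or vehicle. Apply a nontoxic peptide dose for 24 hours. Just before each stimulated coverslip goes to the rig, incubate it in 250 µM 8-Br-cAMP at 37°C for 30 minutes, and keep the time to recording brief and matched.

Record small cells in 500 nM tetrodotoxin with 60–80% series resistance compensation, watching for voltage errors in these adult neurons. Convert peak current density to conductance by dividing by driving force.

Check first that cAMP increased conductance in the scramble group, since a negative result remains inconclusive without that. Then estimate the peptide's effect in each state, and spend your remaining weeks wherever it appears.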